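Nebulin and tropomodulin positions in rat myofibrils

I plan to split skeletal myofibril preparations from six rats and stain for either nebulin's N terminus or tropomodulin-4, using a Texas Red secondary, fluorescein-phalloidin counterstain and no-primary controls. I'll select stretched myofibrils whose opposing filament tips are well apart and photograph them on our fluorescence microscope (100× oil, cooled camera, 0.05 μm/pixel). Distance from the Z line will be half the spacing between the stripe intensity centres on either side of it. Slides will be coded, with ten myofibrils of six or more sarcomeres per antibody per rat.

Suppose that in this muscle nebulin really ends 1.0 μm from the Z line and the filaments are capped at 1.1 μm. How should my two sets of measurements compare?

A 0.1 μm offset is smaller than this microscope's resolution, roughly 0.25–0.3 μm for Texas Red, which might seem to hide it. However, the two markers never have to be resolved from each other. Each is imaged separately, and the measurement locates the centres of stripes about 2 μm apart. A reasonably bright stripe can be located to within roughly a few tens of nanometres, and averaging improves the estimate further.

Blur would matter if stripes from opposing filaments overlapped across the middle of the sarcomere. Their apparent centres would move towards each other and away from their own Z lines. This error would not cancel, because the tropomodulin stripes are closer together. At a sarcomere length of 2.4 μm, they would be only 0.2 μm apart and would merge, whereas at 3.0 μm they would be 0.8 μm apart, with negligible bias. Selecting well-separated tips already deals with this.

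The sets also differ in primary antibody and in the individual myofibrils sampled. Antibodies can place the dye roughly 10–20 nm from the epitope, but in varied directions, so they mostly broaden a stripe without moving its centre. Differences in stretch mainly change filament overlap and barely alter the distance from Z line to tip. Neither should approach 100 nm, while the shared fluorophore and optics make any calibration error common to both sets.

The nebulin stripes should therefore be about 2.0 μm apart across the Z line (40 pixels), and the tropomodulin stripes about 2.2 μm apart (44 pixels), giving distances of about 1.0 and 1.1 μm. Individual measurements may overlap, but the paired means from the six rats should show tropomodulin consistently about 0.1 μm farther from the Z line.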